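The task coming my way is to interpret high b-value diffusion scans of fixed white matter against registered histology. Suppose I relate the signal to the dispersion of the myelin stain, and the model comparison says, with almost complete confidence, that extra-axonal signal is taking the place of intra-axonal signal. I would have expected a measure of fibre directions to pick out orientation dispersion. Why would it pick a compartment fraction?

That outcome is established for fixed, partly lesioned anterior white matter in macaques at b = 7 and 10 ms/μm². There, the answer switches to fibre dispersion once the other stain metrics are included. A lone predictor collects the effects of its correlates, and little separates these two candidates except a small change in the direction-averaged signal, which dispersion cannot produce.

Where that change comes from is unsettled. Myelin dispersion goes up as myelin density goes down, so density could supply it. But myelin dispersion also follows Nissl dispersion, which could account for the switch too.

My procedure is the same either way. I'll obtain voxelwise density and dispersion from myelin and Nissl stains, regress every shell's mean and anisotropy on the four jointly, and match the myelin dispersion coefficients to the predictions.

To test my own material, I'll compare single and joint fits on the same voxels. A changed winner reveals shared variance but won't tell me its source. I'll then plot the joint pattern against its winning prediction, use it if it fits, and call it unexplained otherwise.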